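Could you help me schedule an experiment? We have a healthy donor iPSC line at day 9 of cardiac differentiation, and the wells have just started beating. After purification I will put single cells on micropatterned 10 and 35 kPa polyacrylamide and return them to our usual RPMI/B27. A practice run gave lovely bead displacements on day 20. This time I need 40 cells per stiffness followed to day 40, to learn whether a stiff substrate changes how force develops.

Force on day 20 is a poor guide to force on day 40, because the ranking of culture media can reverse in between. Cardiomyocytes returned to glucose start out larger and stronger, then weaken and die sooner, particularly on stiff gels. Those left in lactate tend to gain a little force on soft gels and level off on stiff ones. Your practice run ended too early to show this, and your usual medium could produce a decline that you would blame entirely on stiffness.

I would therefore leave glucose out from purification onward.

1. From about day 12, purify for four days in glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate.
2. Stay in that medium when purification ends. The cells need no recovery in glucose.
3. Around day 17, replate in the same medium plus 5 µM Y-27632 and 5% KnockOut Serum Replacement. Withdraw both additives after 24 hours.
4. Give fresh lactate medium every two days through day 40.
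5. Save stage positions and record each cell on days 20, 30 and 40 under 1 Hz pacing. Confirm that it follows the stimulus, since cells on stiff gels often beat faster.

Divide the final number you need by expected retention to get your starting number. Only about a third will remain measurable on 10 kPa, so mark around 120 there. You will need more on 35 kPa, with the figure set by a pilot.

Divide each cell's force by its own day 20 value and summarize with geometric means, as forces are roughly lognormal. Show retention alongside, because losing weak cells can look like maturation.

This advice has a narrow evidence base, and other labs report mixed outcomes. Make your pilot a comparison of both media, on both gels, for the full duration. Any fatty acid maturation medium would need the same check against lactate.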